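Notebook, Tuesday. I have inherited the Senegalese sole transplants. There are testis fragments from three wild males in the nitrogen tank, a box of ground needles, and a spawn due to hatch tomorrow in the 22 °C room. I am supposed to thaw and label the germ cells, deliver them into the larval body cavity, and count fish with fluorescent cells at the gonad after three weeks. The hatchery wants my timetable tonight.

Most people would take the smallest larvae they could inject, hoping to get ahead of immune rejection. In sole, that would probably leave me with less than half the incorporation I could get. I need fish just entering metamorphosis, when about one in four takes up cells, perhaps because the gonad is only briefly receptive. Going late is similarly poor. I will request day 10, measure daily from day 8, and choose unsettled larvae around 5.2 mm. The peak is only loosely known, so I will also inject small groups on either side.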